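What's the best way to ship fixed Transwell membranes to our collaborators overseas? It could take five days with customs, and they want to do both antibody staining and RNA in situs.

I'd ship them cold, in two sets. Fix in fresh 4% paraformaldehyde, about 20 to 30 minutes for antibodies and according to their protocol for in situs, then wash in RNase-free PBS.

Send the antibody set in PBS with 0.02% sodium azide. Dehydrate the in situ set stepwise to 70% ethanol, which preserves RNA but can spoil phalloidin staining and some epitopes. Leave membranes in their inserts, in full, sealed tubes with 4°C packs, and avoid freezing.

Ethanol falls under dangerous goods rules, so ask your shipping office about excepted quantities. Declare the samples as fixed and non-infectious, check import permits and ship on a Monday, with spares.

If they want sections, paraffin blocks are better still, since they travel at ambient temperature and suit both methods.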